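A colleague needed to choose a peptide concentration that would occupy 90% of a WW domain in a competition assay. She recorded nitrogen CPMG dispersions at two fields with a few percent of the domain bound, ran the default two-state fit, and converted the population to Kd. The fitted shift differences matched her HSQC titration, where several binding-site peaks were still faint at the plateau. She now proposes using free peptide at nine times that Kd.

Her dose could be as much as tenfold too high. The faint peaks suggest exchange among bound conformations, which raises bound R2 even with short peptides. A fit assuming equal R2 compensates by lowering the bound population, inflating Kd while leaving the shifts correct. She should base the dose on Kd from fast-exchanging titration peaks. She should then refit the dispersions with separate free and bound R2 values, fixing pB = [S − √(S² − 4PL)]/(2P), where P and L are total domain and peptide and S = P + L + Kd. Large bound R2 values should coincide with the faint peaks.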